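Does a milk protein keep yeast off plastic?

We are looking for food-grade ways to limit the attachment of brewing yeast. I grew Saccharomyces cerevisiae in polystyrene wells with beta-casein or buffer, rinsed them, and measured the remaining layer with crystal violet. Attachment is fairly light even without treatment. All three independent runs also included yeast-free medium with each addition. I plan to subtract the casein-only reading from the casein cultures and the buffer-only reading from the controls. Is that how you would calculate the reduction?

Best answer: I would subtract the yeast-free buffer reading from both cultures. Protein can leave more stain in sterile wells than it contributes when cells are present, possibly because cells degrade it or compete for the plastic. Your calculation could therefore make casein look effective even if attachment is unchanged. The mechanism is untested and I cannot say whether it applies to yeast, so plot your four raw groups first.

For each run, calculate D = casein culture − buffer culture, and test D across runs. Report I = sterile casein − sterile buffer alongside it as an interference control. If sterile casein clearly exceeds the casein culture, it cannot be that culture's background. Do not subtract it and round the negatives up to zero. A smaller reading still does not establish equal backgrounds.

Provided that between none and all of I persists with yeast, the effect lies between D − I and D, allowing also for sampling error. Extra dye cannot explain a clearly negative D, but it could explain a positive D below I. A D near zero means no detectable change in staining. If your controls barely exceed their blank, or the result is ambiguous, count attached cells instead.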